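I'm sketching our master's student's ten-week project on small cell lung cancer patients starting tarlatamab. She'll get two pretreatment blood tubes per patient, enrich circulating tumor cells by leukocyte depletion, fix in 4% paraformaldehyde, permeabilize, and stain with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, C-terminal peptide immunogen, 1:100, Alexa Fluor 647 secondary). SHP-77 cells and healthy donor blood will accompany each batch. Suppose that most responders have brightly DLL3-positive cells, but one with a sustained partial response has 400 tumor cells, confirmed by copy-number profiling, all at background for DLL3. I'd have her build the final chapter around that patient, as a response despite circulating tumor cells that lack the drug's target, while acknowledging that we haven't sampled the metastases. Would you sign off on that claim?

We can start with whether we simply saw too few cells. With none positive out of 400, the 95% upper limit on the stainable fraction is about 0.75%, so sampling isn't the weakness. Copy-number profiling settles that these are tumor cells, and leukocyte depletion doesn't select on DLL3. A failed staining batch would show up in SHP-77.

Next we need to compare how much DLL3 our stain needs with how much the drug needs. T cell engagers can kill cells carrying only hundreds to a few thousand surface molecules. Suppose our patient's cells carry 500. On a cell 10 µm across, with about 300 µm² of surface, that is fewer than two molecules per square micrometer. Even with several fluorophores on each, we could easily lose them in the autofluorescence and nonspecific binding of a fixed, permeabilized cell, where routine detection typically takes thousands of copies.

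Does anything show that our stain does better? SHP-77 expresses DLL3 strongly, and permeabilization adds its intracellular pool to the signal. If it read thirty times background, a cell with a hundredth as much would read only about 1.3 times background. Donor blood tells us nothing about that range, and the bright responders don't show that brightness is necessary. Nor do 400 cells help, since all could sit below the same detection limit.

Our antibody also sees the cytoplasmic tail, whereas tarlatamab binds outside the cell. Could a cell lose one site and keep the other? A splice change or truncation affecting the tail could leave the membrane anchor and outer domain intact. Such a cell might carry abundant target and still be blank, however sensitive we made this stain. SHP-77 and the other responders tell us only about their own DLL3. We have no direct evidence of a variant, but we picked this patient because the drug worked when the stain was negative, which is just how a variant would present.

That leaves sparse DLL3, altered DLL3 and true absence all compatible with the result, and the caveat about metastases covers neither of the first two. So I wouldn't sign off on the claim. She should write that the cytoplasmic epitope was not detected and that tarlatamab binding is undetermined.

We should have her preserve cells and RNA from each second tube at collection, since responses will be known only later. For this patient, she can then stain with a validated extracellular antibody and sequence the part of the transcript encoding the tail. Surface staining with an altered tail would indicate a false negative. If both stains are blank and transcript is scarce, she can report low expression, while allowing that a few molecules might still suffice for killing.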